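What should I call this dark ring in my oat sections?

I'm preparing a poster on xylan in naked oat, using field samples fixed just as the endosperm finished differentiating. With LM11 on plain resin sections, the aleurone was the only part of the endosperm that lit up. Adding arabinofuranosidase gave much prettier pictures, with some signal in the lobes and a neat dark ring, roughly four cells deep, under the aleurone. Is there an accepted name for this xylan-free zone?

Don't name it yet, because that ring probably contains xylan. At this stage, oat subaleurone walls typically need NaOH before LM11 binds well. Your enzyme clips off arabinose but leaves acetyl groups, which are the likely blocker. Masking differs between tissues, so the rest of the picture can improve while one zone stays convincingly black.

Cut a fresh ribbon, soak the sections in 2 M urea for half an hour, and wash thoroughly with PBS. Keep some for buffer and enzyme comparisons, and put the others in NaOH at room temperature. Try a few concentrations and times around 0.1 M and 30–60 minutes, then settle on the least aggressive one that gives full signal and keeps the tissue on the slide. Wash until neutral, block, and label as before.

Now look specifically at the ring without changing your exposure. If it fills in, check that xylanase and antibody preabsorbed with wheat arabinoxylan each remove the signal, and put that image on your poster. Caption it "xylan revealed by alkali," since NaOH does several things to walls and the acetyl explanation is unproven.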